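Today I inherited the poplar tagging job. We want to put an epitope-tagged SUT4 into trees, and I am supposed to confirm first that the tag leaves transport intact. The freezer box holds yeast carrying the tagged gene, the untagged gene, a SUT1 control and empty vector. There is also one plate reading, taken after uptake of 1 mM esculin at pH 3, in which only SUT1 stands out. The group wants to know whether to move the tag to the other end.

Recloning would be premature, because even the untagged protein shows nothing. This plate cannot tell me what the tag does. Its conditions suit SUT1, whereas a healthy low-affinity carrier may be so sparsely occupied at 1 mM that it reads exactly like empty vector.

My first task is therefore to make untagged SUT4 visible, chiefly by supplying more substrate. I will try 8 mM esculin in 25 mM citrate, and move to pH 5 since stronger acidity may also cost signal. That recipe rests on limited work with potato, and other labs have had uneven success. To check it for poplar, I will run fully dissolved 1, 2, 4 and 8 mM solutions against matched vector cells, shake for an hour at 30 °C, wash twice and compare fluorescence per OD600.

Next comes competition with 20 mM sucrose, using glucose and sorbitol in separate wells. A partial drop that clearly exceeds theirs would satisfy me. Only then will I compare tagged with untagged. Should both stay dark, I will check plasma membrane localization and radiolabelled sucrose uptake.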